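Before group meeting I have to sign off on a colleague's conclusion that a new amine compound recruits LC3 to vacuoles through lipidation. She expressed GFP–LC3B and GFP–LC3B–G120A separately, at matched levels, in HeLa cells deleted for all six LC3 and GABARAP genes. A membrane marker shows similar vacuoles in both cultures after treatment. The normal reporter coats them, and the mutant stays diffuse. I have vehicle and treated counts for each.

Could anything be hiding recruitment of the mutant? In wild-type cells, native lipidated LC3 might outcompete it, and I would ask for both reporters in an ATG5 knockout. Her line has no endogenous LC3 or GABARAP, though, so the G120A culture contains no lipidated competitor. The vacuoles are there, and the mutant still fails to reach them.

The direct comparison therefore holds. I'll calculate treated minus vehicle counts for each reporter, check that the replicates agree, and sign off on the data as supporting a lipidation requirement.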